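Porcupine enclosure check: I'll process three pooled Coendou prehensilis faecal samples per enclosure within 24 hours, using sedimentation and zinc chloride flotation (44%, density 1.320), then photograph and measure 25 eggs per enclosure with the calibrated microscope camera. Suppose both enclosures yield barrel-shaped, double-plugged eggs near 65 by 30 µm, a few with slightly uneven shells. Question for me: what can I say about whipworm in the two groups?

I can report whipworm-type eggs, consistent with Trichuris, in both enclosures, meaning that at least one animal in each group is very likely infected and shedding. The barrel shape, two polar plugs and size of about 65 by 30 µm all fit.

Could the zinc chloride have caused the uneven shells? A solution this concentrated can distort some eggs, especially if slides stand, so it may have. To change the diagnosis, though, it would have to turn some other egg into a double-plugged barrel, which osmotic shrinkage won't do. Whipworm shells are thick, only a few are slightly affected, and both enclosures get the same treatment. I'll note the unevenness without giving it diagnostic weight.

Pooled samples give a group-level result, so they won't identify which porcupines are infected or their worm burdens, and these measurements won't name the species. I'll record both enclosures as positive for Trichuris-type eggs, attach the photographs and size ranges, and pass the findings to the veterinarian.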